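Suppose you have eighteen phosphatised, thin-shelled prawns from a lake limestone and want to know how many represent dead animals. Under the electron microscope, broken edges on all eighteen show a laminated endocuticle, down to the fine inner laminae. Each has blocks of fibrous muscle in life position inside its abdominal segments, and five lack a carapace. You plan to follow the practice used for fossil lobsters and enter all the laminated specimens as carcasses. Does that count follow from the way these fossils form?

Start by confirming that the muscle belongs to each specimen, because the count follows from that. Here it lies in life position inside the abdominal segments, so it does.

Next, consider the two ways a prawn's cuticle reaches the sediment. An animal that moults leaves its cuticle behind and swims away with its muscle. An animal that dies leaves both, although the muscle may then decay or fail to mineralise. A collection therefore has three possible parts:

Total = carcasses with muscle + carcasses without muscle + moults.

Now ask which parts can show lamination. Both kinds of carcass can. In thin-shelled fossil prawns, moults can too, fine inner laminae included, though the evidence is limited to phosphatised adults of one freshwater species. A feature shared by moults and carcasses cannot separate them by its presence. The lobster criterion therefore risks inflating a death count whenever lamination is a specimen's only evidence.

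Then work out how many specimens are open to that error. Moults contain no body muscle, so rearranging the sum gives:

Carcasses without muscle + moults = total − carcasses with muscle.

For this collection, the right side is 18 − 18 = 0. Neither term on the left can be negative, so both are zero. There are no moults here to be mistaken for deaths, and scoring by lamination gives the same answer as scoring by muscle.

Finally, consider the five missing carapaces. Carapace loss supports moulting when an otherwise articulated body was covered quickly in quiet water. However, exposed carcasses can also lose the carapace, and its loss cannot outweigh muscle inside the body.

No assignment depends on lamination alone, so you have no need to test the criterion before making this count. Go ahead as planned and enter all eighteen as carcasses.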